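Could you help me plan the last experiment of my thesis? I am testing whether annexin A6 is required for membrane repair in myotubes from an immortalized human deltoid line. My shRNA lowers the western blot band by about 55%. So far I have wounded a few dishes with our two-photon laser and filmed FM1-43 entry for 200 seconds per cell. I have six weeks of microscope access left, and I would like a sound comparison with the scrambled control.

Your traces arise because dye enters through the wound until it closes. Controls should level off at around 80 seconds, but partially depleted cells can drift upward or plateau very high, probably because residual annexin varies. Be prepared for about half to be unclassifiable. Counting only clear failures can understate the defect, and forcing a cutoff hides the uncertainty, so make later cell fate your main endpoint.

1. Check fusion first, since annexin depletion can block it. If it does, transduce about eight hours after starting differentiation.
2. Measure knockdown in myotubes by immunofluorescence, because your blot includes unfused myoblasts.
3. Use gridded glass. Photograph every field, record its code, and number the targets and several neighbors that you will leave unwounded.
4. Wound targets in succession in 2 mM calcium, over about one square micrometer, at a dose most controls survive.
5. Image every one to two seconds for your 200 seconds. Call low plateaus repaired, large continuing rises unrepaired, and everything else undetermined. Set boundaries using controls with and without calcium.
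6. Rephotograph each field one hour after wounding, and score every numbered cell as attached or missing. This step matters most. A vanished cell is a result and must never be excluded.
7. Calculate loss as missing wounded cells divided by all wounded cells. Compare knockdown with scrambled, aiming for about 100 cells per condition across five independent experiments. Show the three dye categories too.
8. Confirm that unwounded neighbors stay attached in both groups, stain remaining cells for viability, and see whether clearly unrepaired traces predict loss.
9. Establish specificity with a second shRNA or a rescue.

Other laboratories have had mixed results, so run step 8 early. Detachment is only a proxy for death, and it fails if knockdown weakens adhesion or dead cells stay attached. It also misses slow but successful repair. If your traces separate cleanly, dye kinetics may suffice.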